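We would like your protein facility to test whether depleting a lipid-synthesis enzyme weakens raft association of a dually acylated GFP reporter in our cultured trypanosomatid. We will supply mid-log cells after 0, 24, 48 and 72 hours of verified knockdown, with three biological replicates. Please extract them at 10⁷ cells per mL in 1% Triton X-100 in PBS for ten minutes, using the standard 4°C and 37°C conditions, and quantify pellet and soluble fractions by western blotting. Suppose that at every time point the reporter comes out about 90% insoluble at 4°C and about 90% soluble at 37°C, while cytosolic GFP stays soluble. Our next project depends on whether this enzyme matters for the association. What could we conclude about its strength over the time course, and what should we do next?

Would identical results mean that the enzyme does not matter? Before accepting that, I would ask what the pellet contains. Soluble cytosolic GFP argues against unbroken cells or general trapping. Release at 37°C argues against stable aggregates or a firm cytoskeletal anchor. The reporter is behaving like a protein in detergent-resistant membranes, although that does not prove it occupies rafts in living cells.

Could the knockdown have failed? It is verified, but existing lipid could persist or be replaced from the medium. Enzyme depletion therefore need not mean lipid depletion, which limits any negative conclusion.

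Could the reporter have lost its acyl chains? Substantial loss should increase its solubility in the cold, so the stated result argues against that. Could detergent availability vary? Fixed cell density and 1% Triton make a large difference unlikely.

Would weaker association necessarily change either measurement? No, and this is the decisive gap. At 4°C, lipid packing is favoured so strongly that even a weakened association might survive. At 37°C, the control already dissolves almost completely. If knockdown lowered the temperature of half-solubilisation from, say, 25°C to 15°C, both endpoints could look exactly the same. More replicates or time points would only measure those plateaus more precisely.

What can I conclude, then? Cold detergent resistance persists through 72 hours and remains temperature-sensitive. I cannot conclude that its strength is unchanged, or that the enzyme is dispensable.

What would I do next? I would extract uninduced cells at roughly 5°C intervals between the two endpoints, keeping detergent, cell density and the ten-minute exposure fixed. I would then compare all four knockdown times, in triplicate, at temperatures spanning the control's midpoint. Weakening should appear as greater solubility there and a lower midpoint temperature. I am confident this is a more sensitive test, but the present data cannot predict whether a shift will appear.

My two precautions would be to control temperature and timing through pellet separation, since cooling could change the partitioning, and to measure the enzyme's lipid product in parallel. I would let the next project rest on those curves.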